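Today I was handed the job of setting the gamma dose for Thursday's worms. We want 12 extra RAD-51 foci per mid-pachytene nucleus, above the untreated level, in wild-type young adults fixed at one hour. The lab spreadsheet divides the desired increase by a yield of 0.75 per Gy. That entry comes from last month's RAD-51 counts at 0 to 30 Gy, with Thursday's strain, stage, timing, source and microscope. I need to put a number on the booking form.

My first thought is to ask what the yield measures. If it were the standard 2 or so breaks per Gy, I would get only about a third of the extra foci I wanted, because predicted breaks outnumber visible RAD-51 foci. But ours already measures foci, under matching conditions, so simple division is right.

That gives 12 / 0.75 = 16 Gy, which is inside our measured range and well below the 60 Gy at which positions shift. I'll book 16 Gy. Yields vary between labs, so I'll keep our own figure and check it against Thursday's treated and untreated slides as usual.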